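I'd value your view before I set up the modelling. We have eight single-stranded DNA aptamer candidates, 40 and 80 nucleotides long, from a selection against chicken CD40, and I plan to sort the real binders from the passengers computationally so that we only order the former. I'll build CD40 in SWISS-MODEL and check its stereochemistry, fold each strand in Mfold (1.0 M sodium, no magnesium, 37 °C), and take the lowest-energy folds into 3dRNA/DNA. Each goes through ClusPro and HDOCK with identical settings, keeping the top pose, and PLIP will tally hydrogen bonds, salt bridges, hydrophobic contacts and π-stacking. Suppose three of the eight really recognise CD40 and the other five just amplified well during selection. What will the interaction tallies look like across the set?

Your comparison assumes that identical settings make docking errors cancel, leaving recognition as the difference between strands. But ClusPro and HDOCK return a best pose for essentially any DNA, and favour extensive contact. Every strand offers phosphates for salt bridges and plenty of hydrogen-bonding groups, so PLIP will be counting contacts that the search was designed to create. That background could easily reach dozens, whereas real specificity may depend on only a few.

The background also differs between candidates. An 80-mer offers more surface and more ways to fit than a 40-mer, so length and modelled shape can move the tally without any change in affinity.

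Nor will folding errors cancel. Folding at 1.0 M sodium without magnesium probably misrepresents your selection buffer, Mfold omits G-quadruplexes and pseudoknots, and largely rigid docking cannot repair a wrong loop. A true binder in the wrong conformation loses its advantage, while a passenger loses nothing. Good CD40 stereochemistry addresses none of this.

I expect all eight to show convincing tallies, with many hydrogen bonds, several salt bridges and occasional hydrophobic or stacking contacts. The three binders will be intermingled with the five passengers, perhaps with the 80-mers higher, and the two programs may rank them differently. Shuffled sequences of matching length would probably look just as good. I would order all eight, plus scrambled controls, and measure binding to chicken CD40 and an unrelated protein with the same tag in your selection buffer. Save the modelling for confirmed binders.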